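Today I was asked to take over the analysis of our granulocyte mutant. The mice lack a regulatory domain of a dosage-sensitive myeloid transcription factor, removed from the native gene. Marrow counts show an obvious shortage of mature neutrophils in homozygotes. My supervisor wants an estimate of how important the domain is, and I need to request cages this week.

Even an obvious shortage could understate the defect, because losing a regulatory domain can double or triple the protein and partly cover its weakness. I will request null carriers now and breed deletion-over-null mice alongside homozygotes. After staining stage-matched cells for a retained epitope, I will calculate R = (mutant − null)/(wild type − null) from geometric mean fluorescence. The mutant genotype nearest one gets the main comparison with wild type, with null heterozygotes controlling for low dosage. The precedent is only one factor, so I will measure before choosing.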